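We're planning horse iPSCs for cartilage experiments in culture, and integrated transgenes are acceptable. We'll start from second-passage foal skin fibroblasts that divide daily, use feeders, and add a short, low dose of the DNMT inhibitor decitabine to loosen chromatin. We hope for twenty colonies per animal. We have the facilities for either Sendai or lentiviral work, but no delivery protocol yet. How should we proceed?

Senescence is the usual fear with primary cells, but yours are young and dividing briskly. What should guide your choice is that the helper drug may also change how hospitable the cell is. A host put on antiviral alert can stop a carrier that depends on continuous replication, and more accessible chromatin is no use without the cargo.

DNMT inhibitors can provoke interferon responses, and Sendai needs ongoing RNA replication. Together they might leave you with empty plates and the false impression that horse cells are refractory.

My warning comes from a related drug in human fibroblasts. The G9a/DNMT1 inhibitor CM272 roughly triples lentiviral colony yield, yet given after Sendai it can reduce yield to nothing, probably through interferon. For decitabine in horse cells, this is only a suspicion. I'd use inducible lentivirus, with vehicle wells to learn whether the drug helps at all. Should you choose Sendai, run production without decitabine, because scaling up is unlikely to overcome vector loss. Test the pairing in just three wells per arm, measuring interferon response genes after dosing, and vector RNA and viability over the first week.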